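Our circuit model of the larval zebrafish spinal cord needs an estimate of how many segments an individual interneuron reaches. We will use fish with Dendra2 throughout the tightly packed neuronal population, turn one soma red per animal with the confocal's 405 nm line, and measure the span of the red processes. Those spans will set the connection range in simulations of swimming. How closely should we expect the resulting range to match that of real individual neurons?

Taken at face value, the spans could overstate each neuron's reach and make the model too widely connected. Violet light can convert cells above and below the target, whose processes would then be counted as its own. Adding animals would not remove that bias.

We will therefore validate the labeling before fitting anything. In a spare larva, at working depth, several cells will receive 405 nm light and several will receive primed conversion, which can mark a single spinal neuron on an unmodified confocal. The latter uses a 60x NA 1.30 silicone objective, with the target near the coverslip, and simultaneous 473 nm (2–4 µW) and 635 nm (1–2 mW) light, measured at the sample. We will scan a 4–5 µm circle at 2 µs per pixel for several seconds to a minute.

Both groups will be brought to equal, unsaturated red brightness and inspected from the side. If both spare their neighbors, 405 nm stays, and if neither does, we will try shallower targets. If only primed conversion does, it will supply all spans for the model.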